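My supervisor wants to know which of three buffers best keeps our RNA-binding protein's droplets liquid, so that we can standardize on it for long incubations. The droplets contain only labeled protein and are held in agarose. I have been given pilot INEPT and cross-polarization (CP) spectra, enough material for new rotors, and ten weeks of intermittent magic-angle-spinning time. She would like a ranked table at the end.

Above all, I must give INEPT and CP separate expected curves before ranking anything. INEPT can dip and then grow sharper and stronger over weeks while solid accumulates, probably because the remaining liquid protein tumbles faster. If I rewarded the largest final INEPT signal, I could select a buffer that produces plenty of solid.

First, I'll match protein loading, agarose content and geometry. A bulk phase may build solid more slowly and show a smaller late rise, which could masquerade as a buffer effect. I'll set aside parallel tubes too.

I'll acquire both spectra immediately after packing and repeatedly for two days. Solid can form within hours, so I won't subtract the first CP spectrum as a blank. The early slopes get independent fits. They needn't balance, possibly because protein with intermediate motion escapes both experiments.

Then I'll measure weekly through week ten, even if CP has flattened, since INEPT may still be climbing. I'll allow about 10% uncertainty between sessions.

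Each time I'll compare integrals and linewidths, look for newly resolved J multiplets, and measure the proton and carbon transverse relaxation times. With total transfer delays tH and tC, the mobile population is approximately proportional to area / exp(−tH/T2H − tC/T2C). If a gain vanishes after this correction, slower relaxation accounts for it.

Could something else sharpen the lines? Proteolysis or dissolution could, and either would count against a buffer. I'll run the parallel supernatants on gels through the final week, watching for fragments or a strengthening intact band, and confirm under the microscope that droplets survive.

My table will rank buffers by CP signal per amount of protein, with corrected mobile population alongside and close values marked as ties. Support for the late rise is thin and inconsistent across labs, so I'll check for it in each buffer. Droplets that solidify throughout might never show it.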